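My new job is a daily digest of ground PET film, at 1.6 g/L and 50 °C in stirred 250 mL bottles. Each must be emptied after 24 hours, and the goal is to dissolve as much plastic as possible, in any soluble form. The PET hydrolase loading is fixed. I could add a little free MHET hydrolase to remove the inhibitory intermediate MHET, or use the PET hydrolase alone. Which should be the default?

The first option buys relief from a buildup, in a process that is both dilute and brief. Relief of that sort is worth something only once the buildup would have begun to bite. If the extra component also impedes the reaction, a short run can pay the price and end before collecting the reward. Using less wouldn't necessarily change that order of events.

For me, the reward is freedom from MHET, and the price would be a hampered PET hydrolase. The helper may mask its cleft or take up room on the film, though neither is established. I could see the MHET peak shrink, congratulate myself, and actually be throwing out more undigested plastic every morning.

Under conditions like mine, even a small free dose can lower 24-hour conversion while improving terephthalic acid purity. The optimum near one helper per three hydrolases may not appear until about 48 hours, by which time my bottles are long emptied. Since purity earns me nothing, the hydrolase alone is my default.

The evidence across labs is mixed, though, so I'll check it once against helper molar ratios of 1:6, 1:3, 1:2 and 1:1. I'll add up terephthalic acid, MHET and the diester BHET at 12 and 24 hours, and switch only if a mixture wins at 24 and does so again in a separate series.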